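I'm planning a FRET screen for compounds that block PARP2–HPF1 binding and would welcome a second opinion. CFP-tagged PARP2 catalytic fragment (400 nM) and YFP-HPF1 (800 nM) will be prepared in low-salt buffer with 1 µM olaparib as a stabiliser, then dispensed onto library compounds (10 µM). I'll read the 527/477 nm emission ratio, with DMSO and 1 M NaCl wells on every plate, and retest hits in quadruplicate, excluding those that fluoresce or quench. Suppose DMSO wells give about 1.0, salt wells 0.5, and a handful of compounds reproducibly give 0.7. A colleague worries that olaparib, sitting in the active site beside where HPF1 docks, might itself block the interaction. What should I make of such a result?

I picture what a PARP2 molecule meets along the way. In the master mix, olaparib is at 2.5 times the protein concentration and binds with nanomolar affinity, so nearly every nicotinamide pocket fills and stays occupied through dispensing and reading. HPF1 then docks alongside, completing a shared active site. The colleague's worry is reasonable, since a ligand protruding towards that surface could interfere, although occupying the pocket need not obstruct docking.

To spoil the screen, olaparib would have to leave too little complex to measure. The DMSO wells would then sit near the salt wells, because salt would have almost nothing to dissociate. Yet both contain olaparib, and they read 1.0 and 0.5. Could salt create that gap just by dimming YFP? Some variants are chloride sensitive, but without FRET much of the 527 nm signal is CFP's emission tail, so dimming YFP is unlikely to halve the ratio. A value near 0.5 is also about what I would expect from separated fluorophores. Olaparib might shift the affinity somewhat, but plenty of complex evidently forms.

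Next the complex lands on 10 µM compound. Olaparib is the same in every well, so it cannot by itself explain why only a handful drop. A compound could conceivably replace it, but that would take unusually tight binding, and the pocket would still be occupied. The retests and optical exclusions deal with dispensing errors, fluorescence and quenching.

I would read 0.7 as real, partial inhibition of PARP2–HPF1 binding, amounting to 60% of the assay window and suggesting, very roughly, half-maximal effects near 10 µM. The controls answer the colleague's concern, so I would keep the olaparib and take these compounds into the usual dose-response and independent binding assays, describing them as hits against the olaparib-bound complex.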